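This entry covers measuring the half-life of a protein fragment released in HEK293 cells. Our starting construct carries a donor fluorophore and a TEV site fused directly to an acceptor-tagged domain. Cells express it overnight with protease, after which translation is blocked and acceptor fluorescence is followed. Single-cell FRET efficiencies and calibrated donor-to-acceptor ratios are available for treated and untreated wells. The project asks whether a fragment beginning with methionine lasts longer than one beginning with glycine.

Establish that each fragment is actually released before fitting its half-life.

1. Calculate R = E(with protease)/E(without protease) from corrected FRET efficiencies. R approximates the uncut fraction, which can remain the majority overnight when a folded domain adjoins the site.
2. Titrate protease for each variant. Falling, scattered values indicate unfinished cleavage. Under those conditions, methionine after the cut can nearly prevent release despite its tolerance in vitro, and intact precursor will pass for a stable fragment.
3. Repair poor cleavage by retaining glycine and adding a charged spacer of around ten residues after the site. This probably improves access. Compare constructs at an equal, subsaturating dose so that differences remain visible.
4. Recheck the donor-to-acceptor ratio. The spacer can itself preserve the product, so any half-life belongs to the spacer-bearing fragment.
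5. Validate a matching methionine construct separately, because its cleavage with a spacer is unestablished.
6. Compare half-lives only when both variants give R near zero across cells. Otherwise, report that release and stability cannot be distinguished.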